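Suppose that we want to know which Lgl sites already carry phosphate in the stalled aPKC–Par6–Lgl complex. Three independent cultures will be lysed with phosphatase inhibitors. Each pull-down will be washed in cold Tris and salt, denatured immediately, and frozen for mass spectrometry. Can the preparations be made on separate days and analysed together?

The schedule involves rinsing an enzyme caught in mid-reaction, and rinsing can deprive a complex of anything held reversibly. This kinase may well lose its ADP. In a release assay that would be serious, since added ATP would probably bypass the slow exchange that regulators control, and they would appear unnecessary.

For that error to arise, however, the reaction must be restarted. These samples go straight from washing to denaturation. The phosphates being mapped were attached covalently beforehand, and they stay on the same residues whether the kinase's pocket is full or empty.

Go ahead on separate days, using the ordinary washes with no added ADP. Keep the harvest conditions alike, store the denatured samples at −80 °C, and digest and analyse them in one batch, counting each culture as one biological replicate.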